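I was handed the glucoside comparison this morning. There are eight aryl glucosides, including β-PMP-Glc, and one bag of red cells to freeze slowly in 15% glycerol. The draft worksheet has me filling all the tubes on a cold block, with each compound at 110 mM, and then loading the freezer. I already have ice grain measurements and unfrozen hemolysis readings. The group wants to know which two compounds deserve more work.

The cold block worries me most. β-PMP-Glc needs around 5–10 minutes with the cells at room temperature to help. If I keep it cold or freeze at once, I should expect it to trail plain glycerol by 10–20 points, so I could end up discarding a useful compound as harmful. Perhaps it needs warmth to cross or settle into the membrane, though that isn't established.

Simply filling the whole rack on the bench won't do either, because the first tubes might sit for half an hour and the last hardly at all. I'll work in small, staggered sets, giving each tube 10 minutes.

That timing has thin support and belongs to one compound. Before rejecting any of the others, I'll freeze them after 0, 5, 10 and 30 minutes, warm and chilled, with glycerol controls treated alike. I also need doses above and below the planned one. Half a helpful dose can hurt, while the bromophenyl analogue does best near 30 mM.

I'll rank on post-thaw gain over control, which my existing readings can't predict, and check the finalists for methemoglobin.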